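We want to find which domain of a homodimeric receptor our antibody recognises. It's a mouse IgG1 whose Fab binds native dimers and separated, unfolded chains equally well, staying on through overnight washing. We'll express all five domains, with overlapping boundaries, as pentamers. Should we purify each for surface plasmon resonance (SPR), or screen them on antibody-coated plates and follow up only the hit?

You would be cutting up a paired protein and letting one washed assay eliminate pieces. That can mislead: a receptor domain may be blank on plates yet bind its partner with nearly intact affinity by SPR. The reason is unsettled, but the proposed explanations require either a site that depends on pairing or a complex that falls apart during washing.

Your Fab rules out both. It holds a lone chain, even an unfolded one, for far longer than any plate wash lasts. A fragment carrying that stretch of the chain should therefore stay in the well whether or not it dimerises.

Use the plates. Normalise the five pentamers, include the intact ectodomain and a tag-only control, and take the positive domain forward.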